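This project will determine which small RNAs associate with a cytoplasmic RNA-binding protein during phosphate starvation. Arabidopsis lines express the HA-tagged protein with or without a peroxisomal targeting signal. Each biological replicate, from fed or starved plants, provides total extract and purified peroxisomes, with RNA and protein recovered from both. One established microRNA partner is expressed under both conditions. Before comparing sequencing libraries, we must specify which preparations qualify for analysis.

Qualify preparations by targeting-dependent accumulation of the established microRNA. Across replicates, it must appear in targeted peroxisomes but not in untargeted controls, with comparable marker recovery and the RNA present in both total extracts. We will set no minimum fusion signal, since an abundantly expressed HA-tagged protein can deliver cargo while remaining nearly undetectable in peroxisomes, even with its own antibody. Separate fusion blots will receive more peroxisomal protein than marker blots, as determined by a loading series, and both amounts will be reported. Because supporting evidence is sparse, we will verify delivery under each condition.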